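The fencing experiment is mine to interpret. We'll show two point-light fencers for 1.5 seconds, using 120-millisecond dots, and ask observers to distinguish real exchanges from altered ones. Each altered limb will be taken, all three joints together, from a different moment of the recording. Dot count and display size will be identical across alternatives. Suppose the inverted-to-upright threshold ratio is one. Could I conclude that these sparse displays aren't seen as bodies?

A shortcut based on dot number or size would be the standard complaint, but both are matched.

More interesting is that the fake consists entirely of genuine pieces. Such a fake may evoke the same kind of percept as the original. Weaken that percept in both, and the gap between them can stay as it was.

So my altered fencers probably still look like people, and turning everything over costs them as much as it costs the real ones. I can't be sure of that account, but whole-limb shifts do give ratios near one in fight displays where biological motion is perceived. I'd be blaming sparse dots for a result that the scrambling predicts anyway.

To make the question answerable, I must take the joints within a limb from different moments. I'll use three limbs, draw three offsets, and permute those same offsets independently over each limb's joints. The current version becomes my matched control, with one offset per limb. If observers see bodies, I expect a ratio around two for the new version and around one for the old. Before interpreting either, I'll check that their inverted thresholds agree, since a difference there would suggest low-level cues or unequal scrambling.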